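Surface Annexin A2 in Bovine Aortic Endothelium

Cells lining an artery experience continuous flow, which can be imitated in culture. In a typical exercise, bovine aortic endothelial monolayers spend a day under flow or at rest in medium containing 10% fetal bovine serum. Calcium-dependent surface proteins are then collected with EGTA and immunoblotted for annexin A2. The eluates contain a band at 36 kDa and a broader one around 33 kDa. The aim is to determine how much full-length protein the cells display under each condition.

The lower band is probably annexin A2 clipped at its N-terminus, so measuring only the upper band underestimates what was displayed. Because annexin A2 promotes plasmin formation, it is tempting to add a plasmin inhibitor and consider the matter settled. However, most of the fragment can come from a chymotrypsin-like activity, probably supplied by serum. The two enzymes appear to cut about five residues apart, and blocking either leaves cleavage by the other. Both must be inhibited during culture.

1. Prepare stripped and unstripped sets. Strip with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Plasmin's contribution is easier to see in cells recovering from this treatment.
2. From the start of incubation, supply the usual medium with **both 30 µM chymostatin and 0.66 µM α2-antiplasmin**, for up to 24 hours. Add chymostatin fresh, because it is short-lived in water.
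3. Include untreated cultures and cultures given each inhibitor alone.
4. Elute with EGTA, resolve 30–36 kDa well, and use a C-terminal antibody. Load stripped-cell lysate as the full-length reference.
5. Examine position and sharpness as well as intensity. A fragment that sharpens or shifts suggests that another protease remains active, and chymostatin alone may reveal a band near 31 kDa. Compare flow with rest once only very faint signal remains below 36 kDa.
6. Test the serum and supplements with a chromogenic chymotrypsin substrate. Even low activity may matter.
7. Clear the spent medium at 2,000×g for 5 minutes, pellet membranes at 17,000×g for 30 minutes, and blot them. Plasmin inhibition can increase release of membrane-bound annexin A2.

This approach rests on qualitative blots from one endothelial line. The cutting sites are inferred and the chymotrypsin-like enzyme is unidentified, so use the single-inhibitor cultures to establish what holds for bovine cells and each serum lot.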